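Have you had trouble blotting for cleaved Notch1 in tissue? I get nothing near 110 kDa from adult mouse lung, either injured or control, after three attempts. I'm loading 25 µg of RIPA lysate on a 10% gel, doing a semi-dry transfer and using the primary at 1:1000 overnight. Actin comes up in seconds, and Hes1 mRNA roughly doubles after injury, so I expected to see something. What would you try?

My best bet is that there's too little cleaved Notch1 in 25 µg of whole lung lysate. It's scarce, short-lived and made in only some cells. Actin says little about that detection limit, and Hes1 can double without much change in Notch1.

I'd make nuclear extracts from fresh or snap-frozen lung, working quickly on ice with protease inhibitors, and load 40 to 50 µg. If you stay with RIPA, sonicate well to release chromatin-bound protein. Transfer is the next suspect, so use a 7.5% gel and wet transfer to PVDF overnight at 30 V in the cold with 10% methanol. Try the primary at 1:500 with high-sensitivity ECL, and check that it recognizes the mouse Val1744 cleavage site.

On that blot, include Notch1-expressing cells treated with 5 mM EDTA for 15 to 30 minutes to trigger cleavage, with and without DAPT pretreatment. A DAPT-sensitive band alongside blank lung points to abundance or extraction. If the control is blank too, probe for total Notch1. A strong band near 120 kDa largely clears the transfer and makes the cleavage antibody the main suspect.

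If nuclear extracts remain negative, immunoprecipitate from 0.5 to 1 mg of lysate, or stain sections with tyramide amplification, which is better for finding a small responding population.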